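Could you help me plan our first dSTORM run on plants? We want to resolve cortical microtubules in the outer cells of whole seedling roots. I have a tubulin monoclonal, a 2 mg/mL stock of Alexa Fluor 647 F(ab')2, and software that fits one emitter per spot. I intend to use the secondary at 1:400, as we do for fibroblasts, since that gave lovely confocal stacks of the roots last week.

Your 1:400 dilution puts 5 µg/mL of secondary into intact, walled tissue, perhaps a hundred times what you need. Fibroblasts allow TIRF, but roots require deeper illumination, which excites out-of-focus dye. That background, together with overlapping blinks, can erase filaments from a reconstruction however good the confocal stacks look.

1. Fix the roots and digest the walls gently. Quench autofluorescence for 20 minutes in 1 mg/mL sodium borohydride.

2. Use about 1 µg/mL primary throughout.

3. Give most of your effort to the secondary. Dilute it serially to 1:50,000, or 0.04 µg/mL, and also prepare 0.02, 0.1 and 0.4 µg/mL. Stain for three hours at 37°C, then wash and postfix.

4. Mount in switching buffer with beads for drift correction. Set the beam just below the critical angle and record 20,000-30,000 frames near 20 Hz, with blinks spanning two to three frames.

5. Calculate each condition's precision from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Here s is the point spread function's standard deviation, a is pixel size, N is photons per event, and b is background noise in photons per pixel. Retain the second term, which can dominate in roots.

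6. Pick the smallest σ that preserves continuous filaments, probably at 0.04-0.1 µg/mL. Dilute further if you see haze and colliding blinks. If blinks are isolated but filaments break up, suspect too little label or structural damage.

7. Align about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35σ. Both may approach 40 nm. Look for microtubules 50-60 nm wide and separable neighbors about 70 nm apart.

Keep the roots whole if network organization matters, since freeze shattering improves resolution but can snap microtubules. These concentrations have narrow support and results elsewhere are mixed, so check the series before committing valuable samples.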